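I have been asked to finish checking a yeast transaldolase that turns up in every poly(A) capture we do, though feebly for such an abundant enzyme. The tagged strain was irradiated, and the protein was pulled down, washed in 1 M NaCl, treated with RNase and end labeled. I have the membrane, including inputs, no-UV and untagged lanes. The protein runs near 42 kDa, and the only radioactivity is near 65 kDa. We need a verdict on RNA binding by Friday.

Calling the 65 kDa band a contaminant would assume that all copies of the enzyme bind alike. Feeble capture could equally come from a rare, slower form that binds well. Precedent for that is thin, so my membrane has to decide.

I will probe it for the tag, expose long enough to see minor bands, and overlay the autoradiograph. I need a tag band under the UV-dependent label, with both missing from the untagged lane. Without a match, a partner remains plausible.

If that tag band is also there without UV, crosslinked RNA does not explain its position. It could still have arisen in the tube. Cleavage is chiefly a worry for faster bands, but before claiming a subpopulation I will check whether this one grows in standing lysate or fades with protease inhibitors.

Then I will divide each band's background-subtracted radioactivity by its own unsaturated tag signal. For a form making up a twentieth of the recovered protein, using total protein would understate labeling twentyfold.

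Friday's note must leave the 42 kDa form open, since the kinase might simply fail to reach its RNA.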